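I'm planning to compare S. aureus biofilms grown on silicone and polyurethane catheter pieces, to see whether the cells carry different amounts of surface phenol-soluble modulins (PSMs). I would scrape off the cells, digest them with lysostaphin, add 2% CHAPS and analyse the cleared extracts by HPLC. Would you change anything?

Wash the harvested cells intact, vortexing for 10 minutes in 6 M guanidine hydrochloride, then clear and quantify against standards. Your digestion route recovers less PSM than washing in overnight Newman broth cultures, though this needs checking in biofilms.

Give matched pellets lysostaphin or buffer, bring both to 2% CHAPS in equal volumes, and clear. A consistently poorer lysate yield shows loss. Otherwise, intracellular PSM could be hiding it, so accept lysates only if a native-sized spike added before digestion is almost fully recovered. Compare your two materials using the washes.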